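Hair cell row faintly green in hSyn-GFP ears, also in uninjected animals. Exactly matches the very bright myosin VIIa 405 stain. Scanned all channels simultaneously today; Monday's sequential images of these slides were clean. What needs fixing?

Only the scan settings need fixing. This is almost certainly bleed-through, with the emission tail of your very bright 405 dye reaching the green detector during simultaneous scanning. Its presence in uninjected animals rules out viral expression, and Monday's clean images argue against autofluorescence or antibody cross-reactivity.

- Reload Monday's sequential settings, making sure that the 405 laser is off while green is collected.
- To confirm, view one affected field with today's settings and switch off the 405 laser, leaving the 488 on. The green hair cell row should vanish, while real GFP in the neurons remains.
- Reacquire any of today's images that you need for figures or measurements, using an uninjected ear at identical settings to define background.

There is no need to restain the slides or change the vector. If scan time matters, you can usually collect blue and far red together and give green its own pass.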